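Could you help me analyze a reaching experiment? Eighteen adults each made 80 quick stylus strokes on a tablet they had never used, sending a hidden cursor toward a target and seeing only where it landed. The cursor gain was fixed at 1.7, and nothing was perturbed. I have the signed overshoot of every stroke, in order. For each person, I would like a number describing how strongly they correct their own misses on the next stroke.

First isolate each person's steady-state strokes. The opening strokes mostly show people learning your gain. Those large, same-signed errors dominate a whole-session regression and can roughly halve the rate.

1. Fit an intercept-only robust regression, with bisquare weights, to the last ten signed errors.
2. Record the width of the 95% confidence interval, 2·t(0.975, n−1)·SE, where n counts the strokes and SE is the robust mean's standard error.
3. Add one earlier stroke and refit, repeating until all 80 are included.
4. Keep the window with the narrowest interval.
5. Within it, robustly fit e[t+1] − e[t] = b0 + b1·e[t], where e is signed error. Report −b1, its interval, and the strokes used.

Plot each window to confirm that its errors are flat and near zero, and distrust very short ones. Support for this rule comes mainly from simulation, so check that a somewhat later start gives a similar answer. Independent noise alone yields a rate near one, so treat yours as an index and compare it with shuffled errors from the same window.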